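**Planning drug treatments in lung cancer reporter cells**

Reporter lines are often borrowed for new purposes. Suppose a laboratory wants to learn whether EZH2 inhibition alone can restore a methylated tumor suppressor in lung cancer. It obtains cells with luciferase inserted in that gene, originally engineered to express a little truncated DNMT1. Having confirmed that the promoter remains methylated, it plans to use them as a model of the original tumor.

This model may overstate the tumor's response by an order of magnitude. In DNMT1 hypomorphs, EZH2 inhibitors alone can induce a reporter about tenfold or more while its methylation stays put. The likely, though unproven, reason is that DNMT1 no longer provides a good scaffold for repressors.

Run matched 72-hour dose series in engineered and parental cells, normalize each to its own vehicle, and measure methylation by bisulfite sequencing. Base conclusions about DNMT1-intact tumors on the parental response. Evidence comes from one colorectal hypomorph, so lung cells need this direct check.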